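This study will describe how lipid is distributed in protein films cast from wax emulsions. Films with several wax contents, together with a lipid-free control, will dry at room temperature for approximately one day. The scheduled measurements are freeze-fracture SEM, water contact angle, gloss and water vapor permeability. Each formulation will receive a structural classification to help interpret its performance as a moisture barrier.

Classification will rest primarily on stained optical cross-sections, because fracture relief can appear continuous across wax-rich and protein-rich regions.

Wax will receive Sudan III before emulsification. An aliquot of each emulsion will be held at the drying temperature for at least the drying time, with colored cream treated as a warning. Film sections will be compared with the control by differential interference contrast microscopy at approximately 200×. Both margins will be scored for dye enrichment, whatever the direction of creaming. The air side and underside will then be imaged separately by SEM at 1000–2500× over multiple fields.

Films showing bands and internal globules will be classed as partly stratified with some dispersed wax. The dispersed class will require staining through the thickness and concordant surfaces. Specimens with only fracture images will be reported as having no resolved layers, with surface enrichment not excluded. Contact angle, gloss and permeability will be secondary evidence, as they also reflect roughness and lipid chemistry.

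Support for this precaution is narrow and qualitative, so layering will be tested in every formulation.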